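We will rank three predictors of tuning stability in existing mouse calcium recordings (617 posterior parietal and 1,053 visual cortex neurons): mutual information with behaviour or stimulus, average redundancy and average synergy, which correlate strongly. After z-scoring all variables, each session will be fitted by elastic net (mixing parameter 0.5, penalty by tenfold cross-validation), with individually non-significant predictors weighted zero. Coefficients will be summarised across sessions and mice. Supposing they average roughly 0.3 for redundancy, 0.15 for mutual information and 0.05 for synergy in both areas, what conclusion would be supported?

Elastic net was developed for correlated predictors, often with far more variables than observations. Its lasso component can favour one of several near-duplicates, so the blend could in principle set the ranking. Here, however, the ridge component encourages sharing, there are only three predictors, and arbitrary winners would tend to alternate between sessions. Producing a twofold lead in both areas requires a consistent advantage, which the mixing parameter alone is unlikely to supply.

Zeroing non-significant predictors removes weak contributions more often than strong ones. This can widen the gaps and partly explain synergy's 0.05, but is unlikely to reverse the order.

Reading coefficients as separate contributions also relies on roughly linear relationships. Redundancy cannot exceed either partner's mutual information, so its average can behave like a saturating version of a cell's own information. Stability is bounded too, and redundancy might fit better partly because of that shape. It would still be the better linear predictor, but attributing its advantage specifically to sharing would require it to survive a curved mutual information term.

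The supported conclusion is that redundancy is the strongest of the three linear predictors of tuning stability in both areas, followed by mutual information, with synergy adding little once the others are included. One standard deviation more redundancy predicts roughly 0.3 standard deviations more stability. These shrunken, conditional weights do not show that redundancy is twice as important biologically, that it causes stability, or that synergy alone is unrelated to stability.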